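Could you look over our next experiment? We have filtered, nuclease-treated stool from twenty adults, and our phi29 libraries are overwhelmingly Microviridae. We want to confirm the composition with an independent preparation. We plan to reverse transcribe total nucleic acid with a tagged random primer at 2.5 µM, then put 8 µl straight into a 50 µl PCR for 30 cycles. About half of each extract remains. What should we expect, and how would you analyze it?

Reserve some extract for an unamplified measurement, and expect your new libraries to contain a similar or even somewhat higher share of Microviridae. Your protocol is a form of sequence-independent single-primer amplification (SISPA), which recovers single-stranded DNA viruses without separate second-strand synthesis. It cannot tell you whether the phi29 result is an artifact.

1. Work out the primer carryover. Your upper limit is 2.5 µM × 8 µl / 50 µl, or 0.4 µM, a normal working concentration. The likely, though untested, route is that reverse transcriptase copies single-stranded DNA while double-stranded genomes remain closed, and leftover primer adds the second tag in the PCR. A cleanup could change the outcome, whereas a second-strand kit probably will not do much.

2. Pilot both preparations on the same few donors. People generally differ more than enriched workflows do, so unpaired comparisons will mislead you.

3. Decide whether switching serves your goal. SISPA may yield more viral reads, while phi29 may give longer contigs, more complete genomes, and less ribosomal contamination.

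4. Map reads to your assemblies combined with a gut virus catalog. Tabulate by family and genome type, then repeat without Microviridae and Caudoviricetes to reveal smaller differences. Add RNA virus references before interpreting a low RNA share.

5. Test abundance with the reserved material. Use quantitative PCR for your leading Microviridae and double-stranded phages, or make libraries that capture single-stranded DNA without preamplification. Known single- and double-stranded spike-ins will also reveal bias. Standard unamplified libraries are unsuitable because they underrepresent single-stranded DNA.

The evidence is limited and other labs' results are mixed, so let your pilot check my prediction. An occasional donor will yield more double-stranded viruses, as will unenriched stool. The prediction may also fail if you adopt heat denaturation with tagged Klenow extension.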